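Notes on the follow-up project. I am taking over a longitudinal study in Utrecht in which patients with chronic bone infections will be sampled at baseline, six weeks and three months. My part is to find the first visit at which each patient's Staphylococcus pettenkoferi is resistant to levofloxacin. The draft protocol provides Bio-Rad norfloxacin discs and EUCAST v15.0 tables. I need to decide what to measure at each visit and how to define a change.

Ordinarily I would treat a norfloxacin zone of at least 17 mm as ruling out levofloxacin resistance and date the change from the first failed screen. The flaw is that resistant S. pettenkoferi can pass. I could date resistance too late, miss it altogether, or call it newly acquired when it was present at baseline. Repeating the screen at three visits does not repair that.

Could I follow shrinking zones instead? This species usually gives about 36 mm, and resistant isolates can sit in the low to mid 20s, so such a drop would be a warning. But diameter is not a validated way to choose isolates for further testing. The misses might arise because large zones leave room to shrink, or because norfloxacin responds poorly to certain mutations, in which case I might see little drop. Measuring the levofloxacin minimum inhibitory concentration (MIC) works either way.

For every isolate at every visit, I will do the following.

1. Identify it by MALDI-TOF, so that I know I am following the same species.
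2. Subculture it twice on trypticase soy agar with 5% sheep blood at 37°C for 48 hours.
3. Make a 0.5 McFarland suspension in 0.9% NaCl.
4. Set up levofloxacin broth microdilution beside the norfloxacin disc test on Mueller-Hinton agar, and record the zone in millimetres.
5. Score an MIC above 1 mg/L as resistant, and one above 0.001 up to 1 mg/L as susceptible at increased exposure.
6. Use a levofloxacin gradient strip to recheck any isolate that passes the disc but is resistant by MIC.

That costs three MICs for a patient with one isolate at each visit, which I will add to the order. I will define the endpoint as the first visit with a levofloxacin MIC above 1 mg/L, and list patients who meet it at baseline as already resistant.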